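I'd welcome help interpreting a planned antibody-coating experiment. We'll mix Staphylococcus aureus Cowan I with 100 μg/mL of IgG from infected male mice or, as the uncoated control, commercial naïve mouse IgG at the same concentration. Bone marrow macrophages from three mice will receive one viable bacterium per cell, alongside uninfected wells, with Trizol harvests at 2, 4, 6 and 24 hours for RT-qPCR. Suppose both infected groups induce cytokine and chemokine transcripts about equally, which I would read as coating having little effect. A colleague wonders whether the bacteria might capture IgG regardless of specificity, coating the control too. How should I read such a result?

Equal transcript responses would ordinarily suggest that antibody coating adds little to the macrophages' response to the bacteria themselves. That reading requires the control bacteria to be uncoated.

Cowan I, however, is exceptionally rich in surface protein A, which binds the Fc region of IgG regardless of antigen specificity. Mouse IgG2a, IgG2b and IgG3 bind well, and IgG1 more weakly. At 100 μg/mL, roughly 0.7 μM, naïve IgG will load the surface substantially. Protein A will also capture the immune IgG and hinder its engagement of macrophage Fc receptors, making the groups still more alike.

Your colleague is right. You would be comparing two IgG-coated preparations, so the result would show only that immune IgG made little difference relative to naïve IgG on this strain. Uninfected wells cannot supply the missing comparison. Add bacteria incubated without IgG, in serum-free or IgG-depleted medium. To test specific coating, use a strain lacking protein A and preferably Sbi, and confirm by flow cytometry that immune IgG binds well above naïve IgG.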